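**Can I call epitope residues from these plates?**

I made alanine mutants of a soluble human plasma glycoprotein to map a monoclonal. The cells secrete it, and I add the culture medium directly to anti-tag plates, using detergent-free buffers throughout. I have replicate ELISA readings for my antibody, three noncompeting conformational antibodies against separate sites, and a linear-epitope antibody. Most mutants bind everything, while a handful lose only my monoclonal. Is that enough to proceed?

Readings like yours arise when a substitution disturbs one antibody's site and leaves the rest of the protein recognizable. A substitution that disrupts the whole fold tends to reduce binding at all the conformational sites together.

That reasoning needs extra care when a membrane protein has been dissolved in detergent and captured on lectin. The preparation may change epitope exposure or enrich some molecules, and mutants can look intact on the plate yet impaired in cells. In that setting, you would repeat the panel on fixed, permeabilized cells, passes included, before claiming that the fold tolerates substitution.

Your protein is naturally soluble, though, and goes from the medium onto an anti-tag plate without extraction or lectin enrichment. There is no membrane-associated form for your ELISA to misrepresent, so go ahead with the usual analysis.

1. Check on a wild-type dilution series that your medium and antibody concentrations lie in the linear range. Excess reagent can mask a partial loss.
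2. For each antibody, work out percent binding as 100 × (mutant − mock)/(wild type − mock), using medium from mock-transfected cells.
3. Put aside anything below about 40% of wild type with the linear-epitope antibody. There is too little protein to interpret confidently.
4. Exclude mutants as possibly misfolded if all the conformational antibodies drop below 50%.
5. From the remainder, pick positions where your monoclonal is below 25% and the noncompeting controls stay above 75%. Use your replicates to judge borderline values.
6. Look at those positions on a structure, if one exists. An exposed cluster is persuasive, whereas a buried residue may simply hold the site in shape.

Report the resulting positions as candidate epitope residues of the secreted protein. Your plates can support that conclusion as they are.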